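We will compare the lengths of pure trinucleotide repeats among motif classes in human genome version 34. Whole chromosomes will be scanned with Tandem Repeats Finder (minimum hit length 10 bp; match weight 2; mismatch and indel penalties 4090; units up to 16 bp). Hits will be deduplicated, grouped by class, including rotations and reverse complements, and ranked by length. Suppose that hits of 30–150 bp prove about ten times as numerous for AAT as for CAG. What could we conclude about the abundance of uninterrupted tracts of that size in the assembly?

The first thing to settle is whether these hits really are uninterrupted, because Tandem Repeats Finder normally aligns through mismatches and indels. If it did so here, degenerate AT-rich stretches could be joined into long hits and inflate the AAT count. Your settings remove that possibility in the range of interest. At 2 points per match, a single penalty of 4090 costs as much as 2,045 matching bases earn, whereas a perfect 150 bp tract scores only 300. An alignment of that size cannot absorb even one interruption, so an imperfect repeat will be reported as its separate pure segments, each of which counts if it is long enough.

Unequal counting is the other possibility, since one tract can be reported at periods of 3, 6 or 9, or under different phases and strands. Your deduplication and grouping deal with that. AAT and CAG each comprise six equivalent triplets, so neither class gets a larger definition. The program's search is heuristic, but ten or more perfect copies of a triplet are an easy target, and it would have to miss about nine in ten CAG tracts while finding the AAT ones to manufacture your difference. That is not plausible.

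You could therefore conclude that uninterrupted AAT-class tracts of 30–150 bp, or 10–50 units, are about ten times as abundant as CAG-class tracts in the version 34 assembly. The direction is biologically sensible, given the AT-rich genome and the tendency of A-rich repeats to arise from retrotransposon tails. State that the classes include rotations and reverse complements, so that CAG includes CTG, AGC and the rest. The ratio describes counts in the assembled reference, and does not by itself show that AAT tracts expand more readily or are more polymorphic among people.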